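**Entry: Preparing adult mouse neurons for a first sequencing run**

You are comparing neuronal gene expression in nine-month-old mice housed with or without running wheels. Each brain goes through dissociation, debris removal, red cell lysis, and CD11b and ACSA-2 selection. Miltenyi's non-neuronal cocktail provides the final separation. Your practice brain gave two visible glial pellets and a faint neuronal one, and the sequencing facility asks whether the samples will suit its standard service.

**Possible problem.** The last fraction contains whatever the magnet missed. It may be 90% neurons or better, or it may carry many endothelial cells or oligodendrocytes. Unequal carryover between runners and controls would look like gene regulation. Outcomes differ among laboratories, so test your own preparation.

**Diagnosis.** Use RT-qPCR to compare Pecam1 and Cldn5 (endothelium) with Map2 and Tubb3 (neurons). Include Olig2 for oligodendrocytes, Aif1 and Gfap for other glia, and Kcnj8 and Rgs5 for pericytes.

**Remedy.** Work in ice-cold DPBS with calcium, magnesium and 0.5% BSA.

1. If oligodendrocytes persisted, try removing them with anti-O4 MicroBeads before using the cocktail.
2. Spin the ACSA-2-negative cells at 300 × g for 10 minutes at 4°C, and resuspend them in 80 µL of buffer.
3. Mix in 20 µL of cocktail and leave for 5 minutes at 2–8°C.
4. Without washing, add 20 µL of anti-biotin MicroBeads. **If endothelium persisted, add 10 µL of CD31 MicroBeads at the same time.**
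5. Leave for 12 minutes at 2–8°C.
6. Make up to 500 µL and apply to a rinsed LS column in the magnet.
7. Keep the flow-through and two 1 mL washes.

**Verification.** Support for the CD31 addition is limited. Divide a trial suspension, pooling brains if needed, and give only half the extra beads. Each cycle gained in Ct(Cldn5) − Ct(Map2) means about half as much relative endothelial signal. If contamination remains, titrate the beads while tracking neuronal recovery. They do not target pericytes.

**Library choice.** A brain may give only about 24,000 cells, although other protocols and younger adults can give hundreds of thousands or more. Count yours and quantify the RNA. If it falls short of roughly 100 ng, request one low-input method, such as 3′-end sequencing with unique molecular identifiers, for everything you will compare. Rare transcripts may still go undetected.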